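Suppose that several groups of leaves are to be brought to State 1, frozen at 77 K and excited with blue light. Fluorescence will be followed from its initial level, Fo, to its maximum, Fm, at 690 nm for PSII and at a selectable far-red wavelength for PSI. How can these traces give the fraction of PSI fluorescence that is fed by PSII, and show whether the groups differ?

First scan R = (Fm − Fo)/Fm from 730 to 780 nm and try its minimum as the PSI channel. To see why, let γ be the direct PSII share of Fm, and S the spillover fraction of the remainder. If 690 nm is purely PSII and intrinsic PSI emission is constant, only those two parts vary, so R/R690 = γ + (1 − γ)S. Hence S = (R/R690 − γ)/(1 − γ).

In State 1 leaves, R bottoms out near 750 nm, so going further raises apparent spillover. Even the minimum leaves γ unknown. Report S across a range (0–0.20 is workable at 760 nm), and accept differences that survive giving each group its own γ.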